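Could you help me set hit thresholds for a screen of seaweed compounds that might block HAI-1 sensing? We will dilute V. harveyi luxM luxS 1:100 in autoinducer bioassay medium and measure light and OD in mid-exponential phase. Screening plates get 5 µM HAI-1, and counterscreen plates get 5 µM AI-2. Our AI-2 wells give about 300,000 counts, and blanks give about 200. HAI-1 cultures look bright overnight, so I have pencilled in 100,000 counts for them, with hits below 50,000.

Change the screening condition before setting a threshold. At your read time, HAI-1 alone may give around 0.1% of the AI-2 light, or a few hundred counts above blank. Your cutoff would then call every well a hit.

1. Work out which signals are present. Your strain retains CqsA, so the overnight cultures probably contain CAI-1 as well as HAI-1. Freshly diluted cells should have little. Their empty receptors keep phosphorylating the common relay, leaving LuxR low.

2. Choose the matching reference. Your screening wells resemble a luxS cqsA mutant, which makes only HAI-1 and is dark. Exoprotease responses and kinase inhibition values cannot supply the expected counts.

3. Run a pilot crossing both signals at 0, 0.1, 0.25, 1, 5 and 25 µM. Expect AI-2 to plateau above about 5 µM. At 0.1–0.25 µM AI-2, look for a rough doubling with 0.1 µM HAI-1.

4. Calculate R = (light − blank)/OD. Choose a blend for which R(both) clearly exceeds R(HAI-1) + R(AI-2) − R(vehicle).

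5. Use that boost to validate your stock, which must be D-HAI-1. The L-isomer is essentially inactive.

6. Screen against the blend. Calculate the fraction of the boost lost as [R(both) − R(both + compound)]/[R(both) − R(AI-2)]. A provisional cutoff of 0.5 means only about a quarter less light, so check that replicate scatter allows it. Counterscreen at the same low AI-2 dose.

7. Read the pilot early and late, and compare a triple synthase mutant with and without a CAI-1 source. If background levels remain unclear, test culture fluids taken during growth with a CAI-1-specific reporter.

The CAI-1 explanation is unproven, and results vary between labs, so let your pilot fix the final cutoff. Recalibrate if you move to overnight readings, spent medium or receptor mutants, where HAI-1 may induce strongly.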